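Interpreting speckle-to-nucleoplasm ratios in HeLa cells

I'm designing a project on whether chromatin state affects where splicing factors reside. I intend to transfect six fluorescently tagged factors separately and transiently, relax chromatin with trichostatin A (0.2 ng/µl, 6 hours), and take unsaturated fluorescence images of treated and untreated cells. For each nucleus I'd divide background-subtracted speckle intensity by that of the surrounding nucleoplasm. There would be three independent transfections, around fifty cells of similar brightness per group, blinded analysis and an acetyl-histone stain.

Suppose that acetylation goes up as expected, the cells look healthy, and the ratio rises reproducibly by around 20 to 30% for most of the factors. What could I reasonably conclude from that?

Our ratio responds to how each factor divides between speckles and nucleoplasm, so let's ask what could raise it without any redistribution. Trichostatin A can boost plasmid expression, but we are comparing unsaturated cells of similar brightness, which largely removes that explanation. Nuclear swelling alone should not do it either, unless the partitioning changes too.

What if chromatin relaxation played no part? Inhibiting transcription also sends splicing factors into speckles, and we would then expect less nascent RNA and, with strong inhibition, large, rounded speckles. However, six hours of trichostatin A mainly turns subsets of genes up or down. A general shutdown is unlikely, although a partial decrease could contribute to a shift this modest. Acetylation of non-histone proteins could also contribute, and the histone stain cannot separate these routes.

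We can reasonably conclude that deacetylase inhibition shifts most of these factors towards speckles relative to nucleoplasm, by 20 to 30% in ratio. That is consistent with chromatin state influencing their distribution, perhaps through reduced recruitment to nascent transcripts. To claim chromatin as the cause, we would want preserved 5-ethynyl uridine incorporation and the same shift after relaxing chromatin by an independent method.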